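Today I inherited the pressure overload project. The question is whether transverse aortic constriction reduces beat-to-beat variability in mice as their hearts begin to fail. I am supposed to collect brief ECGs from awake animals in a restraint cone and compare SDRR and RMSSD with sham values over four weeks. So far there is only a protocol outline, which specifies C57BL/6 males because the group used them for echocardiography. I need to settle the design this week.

I should pilot C57BL/6 × 129 F1 hybrids and let baseline variability in our cone decide the strain. Under restraint, C57BL/6 mice have so little variability that even infarction hardly lowers it. Hybrids start some three to four times higher and can fall by 60–80% after an infarct. The same floor could hide an effect of constriction, although that is my extrapolation. Even for infarction, findings vary among laboratories, so I need a local check.

First, I will get B6129SF1/J mice of both sexes, three to six months old, with a few C57BL/6 comparators. Each will have a ten-minute ECG after the planned acclimatisation. I want to see a severalfold advantage before committing.

Next, I will establish that the advantage is autonomic by recording before and ten minutes after atropine (0.5 mg/kg) and propranolol (1 mg/kg), given intraperitoneally. The strains should converge. Merely seeing RMSSD halve would settle nothing, because that happens in both.

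Then I will size the groups from the hybrids' spread, aiming to detect a considerably smaller decline than infarction produces. For infarcts I would expect to lose about half, and buy 2.5 males or two females per survivor. Those ratios do not transfer to constriction, so I will start from our surgeon's losses and update them as we go.

I will record operated and sham mice on days 3, 7, 14 and 28, bearing in mind that this disease may develop on a different schedule. Day 1 is out because surgery and buprenorphine would confound it. I also will not read a stable heart rate as stable autonomic tone, since a change in intrinsic rate can conceal increased sympathetic drive.

Finally, staying with C57BL/6 and adding habituation or implants would need its own pilot, because neither is a proven solution. None of this argues against the group's strain choice for echocardiography.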